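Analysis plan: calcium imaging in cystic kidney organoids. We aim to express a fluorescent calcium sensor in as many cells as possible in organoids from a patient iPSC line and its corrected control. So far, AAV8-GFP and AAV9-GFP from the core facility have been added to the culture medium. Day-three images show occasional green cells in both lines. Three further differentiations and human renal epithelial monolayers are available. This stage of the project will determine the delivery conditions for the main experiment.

We will first test AAV6 against AAV2 and our existing AAV9, holding the GFP cassette and dose constant. Capsid choice can separate near-complete labelling of cultured renal cells from almost none, and AAV6 is the expected leader. Optimising organoid size or incubation time around our present vectors could spend months on capsids that these cells take up or process poorly.

Design. Each capsid and a no-vector control will be applied to monolayers and to both organoid lines in all three differentiations. Failure in monolayers as well as organoids will count against tissue depth as the sole explanation.

Dosing. Cell numbers will come from an extra monolayer well and dissociated organoids of each line and batch. All vector arms will receive 100,000 vector genomes (vg) per cell. The volume in mL will equal the cell count multiplied by 100,000 and divided by the titre in vg/mL. Vector will go into the medium, with organoids floating intact and singly in low-adhesion 96-well plates.

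Primary outcome. At 72 hours, we will image and dissociate the cultures, then record the GFP-positive percentage of live singlets, with thresholds taken from no-vector controls. Differentiation will be the unit of replication for organoids.

Distribution. Additional organoids will be sectioned through the centre to detect labelling confined to the rim. GFP will be scored separately in LTL-positive proximal tubules and PODXL-positive podocytes.

Decision. The capsid with the broadest coverage in both lines will be retested with the sensor over a descending dose series. We will select the lowest dose giving adequate coverage and usable calcium responses, with viability and the injury marker KIM-1 at control levels.

Limits. Support for AAV6 in organoids is sparse and qualitative. We will not assume that monolayer percentages carry over, that all lineages are reached equally or that GFP predicts sensor performance.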